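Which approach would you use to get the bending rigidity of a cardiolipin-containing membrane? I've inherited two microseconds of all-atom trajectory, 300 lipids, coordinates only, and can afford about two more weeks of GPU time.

I'd analyse the existing trajectory using lipid director fluctuations (the Watson and Brown method). It needs only coordinates, and your box, probably 10 to 12 nm wide, is just large enough, whereas a plain height-spectrum fit would be unreliable.

Discard the first 200 ns or so, until area and ion binding settle. Give cardiolipin two directors, one per phosphatidyl half, so it is weighted comparably to the other lipids. Grid each leaflet at about 1 nm, Fourier transform half their difference and fit the area-normalised longitudinal spectrum to kT/(κq²). Look for a plateau in q²S(q) below roughly 1 nm⁻¹, and estimate errors from 200 ns blocks, checking that longer ones agree.

Cross-check with real-space splay analysis, such as ReSIS, which handles small mixed bilayers well but depends more on director definitions and mixing rules.

If there is no plateau, spend the two weeks on a 2 by 2 tiled patch, which might reach 0.5 to 1 µs on a modern GPU. Otherwise, a matched cardiolipin-free control is the better investment, since differences are more trustworthy than absolute values.

Check the inherited ions and cardiolipin charge first (normally −2), because calcium in particular changes packing. Experiments may also give a softer value, as cardiolipin can migrate towards curved regions over scales your simulation barely samples.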